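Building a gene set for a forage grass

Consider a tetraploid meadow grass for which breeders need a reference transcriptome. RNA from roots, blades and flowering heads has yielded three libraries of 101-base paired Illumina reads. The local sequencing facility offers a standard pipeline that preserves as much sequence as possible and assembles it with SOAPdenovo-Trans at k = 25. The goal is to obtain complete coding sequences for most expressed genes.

Trim strictly before giving reads to SOAPdenovo-Trans. In Trimmomatic, specify adapter clipping, then SLIDINGWINDOW:4:15, then MINLEN:30. Close to a quarter of the reads may be discarded, which is no reason to soften the settings. Preserving coverage through light trimming is a false economy at k = 25: recovery of BUSCO's conserved genes can fall by about half, and complete open reading frames become much scarcer. Trinity and Trans-ABySS, the usual defaults, respond differently and tend to be marginally more complete after light trimming.

Pass the raw reads through Rcorrector ahead of the trimmer for a further gain. Because correction can blur a tetraploid's gene copies, breeders seeking variants should use the uncorrected files.

Next, assemble the strictly filtered reads at k = 21 and with multiple k-mers. These settings can reach or exceed Trinity's completeness, so include a Trinity assembly for comparison.

The Q15 threshold has limited support and may not be optimal. Confirm the choice by building lightly and strictly trimmed assemblies and examining BUSCO scores, reading frames and read mapping rates.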